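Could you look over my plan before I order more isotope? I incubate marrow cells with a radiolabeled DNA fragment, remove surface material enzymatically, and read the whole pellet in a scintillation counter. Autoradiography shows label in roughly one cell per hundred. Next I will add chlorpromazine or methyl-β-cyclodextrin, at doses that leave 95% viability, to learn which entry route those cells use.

Check membrane leakage first, because your counter pools every cell. If a drug lets equal amounts of DNA into another 1%, that hides complete inhibition, despite stripping and 95% viability. Titrate each drug in these marrow cells with an impermeant dye present during DNA exposure. Estimate the newly leaky fraction, d, and use fluorescent DNA to estimate k, the load per leaky cell relative to a naturally labeled one. Keep kd/0.01 well below the fractional drop you seek, or change drugs. This safeguard is reasoned but untested, so inspect the cells too. Treat large rises as probable damage.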